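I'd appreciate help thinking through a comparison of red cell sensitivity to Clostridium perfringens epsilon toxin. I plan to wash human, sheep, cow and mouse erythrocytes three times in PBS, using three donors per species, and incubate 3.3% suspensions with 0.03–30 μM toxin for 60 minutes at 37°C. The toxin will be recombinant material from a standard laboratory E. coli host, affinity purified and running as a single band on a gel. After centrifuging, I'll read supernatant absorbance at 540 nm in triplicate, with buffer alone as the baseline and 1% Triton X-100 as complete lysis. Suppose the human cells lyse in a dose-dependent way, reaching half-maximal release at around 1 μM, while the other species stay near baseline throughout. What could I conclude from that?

You could conclude that epsilon toxin lyses human erythrocytes under these conditions, with half-maximal release near 1 μM, and that sheep, cow and mouse cells are resistant up to 30 μM. That makes the human cells more than 30-fold more sensitive.

With a recombinant protein at micromolar concentrations, it is natural to wonder about carried-over E. coli proteins, but they are a poor explanation here. Standard laboratory hosts are essentially nonhemolytic, and a single band after affinity purification leaves only minor contaminants. One of those would have to be both potent and selective enough to lyse human cells while sparing three other species at thirty times the dose. Nonspecific membrane damage would be expected to affect at least some of those cells too.

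Selectivity is, by contrast, just what a receptor-dependent pore-forming toxin can produce. Differences in receptor availability are a reasonable hypothesis, although this assay does not identify the mechanism. Report percent lysis between your buffer and Triton controls, fitting each donor separately and treating donors as the replicates.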